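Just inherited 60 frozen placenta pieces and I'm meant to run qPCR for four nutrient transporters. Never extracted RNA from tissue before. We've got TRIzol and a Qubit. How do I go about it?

TRIzol will work well, but practise on two or three spare pieces first, because placenta is RNase-rich and storage history matters. Then extract in batches of about 12, mixing study groups.

On dry ice, chip off 30 to 50 mg of villous tissue. Without letting it thaw, homogenise in 1 mL TRIzol with a bead mill, or grind under liquid nitrogen first. Use a fume hood for TRIzol and chloroform. Spin out debris, leave five minutes, add 200 µL chloroform, shake and leave three minutes. Spin at 12,000 g for 15 minutes at 4°C.

Transfer the clear upper layer, avoiding the interphase. Add 500 µL isopropanol, wait ten minutes and spin for ten. Wash with 1 mL 75% ethanol, spin, briefly air-dry and dissolve in 50 µL RNase-free water. Store at minus 80°C.

DNase-treat, then measure a dilution with the Qubit RNA broad range assay. That won't show integrity, and Qubit's RNA IQ assay may overrate badly degraded RNA, so check for distinct 28S and 18S bands on a denaturing gel or TapeStation. Aim for similar integrity across groups, and re-extract or exclude badly smeared samples, since transcripts degrade unequally. Column cleanup helps with discoloured or inhibitory preps.

Reverse transcribe 1 µg with random primers, including no-RT controls. Use 70 to 150 bp amplicons, which tolerate partial degradation, and confirm 90 to 110% efficiency. Run tenfold diluted cDNA in duplicate, normalising to YWHAZ, TOP1 and SDHA after checking their stability across your groups.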